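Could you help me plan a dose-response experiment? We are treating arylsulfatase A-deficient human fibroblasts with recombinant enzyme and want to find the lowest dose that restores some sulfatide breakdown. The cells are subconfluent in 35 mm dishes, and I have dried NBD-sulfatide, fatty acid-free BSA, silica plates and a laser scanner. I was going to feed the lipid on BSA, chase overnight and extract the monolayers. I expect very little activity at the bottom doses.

Feeding on BSA and extracting monolayers could make your low doses look inactive, because it supplies little substrate and misses the products, most of which are released. I suggest this plan.

1. Exploit sulfatide's negative charge by transfecting it. Per dish, mix 5 nmol dissolved in 1.5 µL methanol with 1.5 µL FuGENE HD, and add it to phenol red-free medium.
2. Pilot this against BSA, measuring viability and uptake per milligram of protein. Three to four times more uptake is plausible, but unconfirmed for fibroblasts.
3. Load for 6 hours at 37 °C, wash, and chase for 18 hours. Harvest the medium.
4. Bind its lipids to conditioned C18, wash with 4 mM hydrochloric acid, elute in chloroform/methanol (1:1), and dry.
5. Run the redissolved samples with standards in chloroform/methanol/acetic acid (190:9:1), and scan near 473 nm excitation and 537 nm emission.

Plot released products against dose, with untreated and healthy cells as references. Check that galactosylceramide appears, since fatty acid alone doesn't prove that your enzyme worked.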